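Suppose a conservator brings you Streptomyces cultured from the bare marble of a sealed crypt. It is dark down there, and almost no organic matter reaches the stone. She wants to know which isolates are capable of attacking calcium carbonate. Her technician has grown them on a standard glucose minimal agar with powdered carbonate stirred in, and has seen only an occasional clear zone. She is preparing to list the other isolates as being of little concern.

Notice that these organisms came from a starved surface, yet every plate fed them sugar. That sounds sensible, because sugar yields acid and acid dissolves carbonate. On dilute nutrient agar, glucose does help cave Streptomyces to clear. On minimal agar it can do the opposite, and you may overlook most of your dissolvers. We don't know why.

The evidence is slim and comes from cave isolates, so how would you check it for a crypt? Pour minimal agar with 2 g/l calcium carbonate and leave the sugar out. That is your main plate. Pour its twin with 5 g/l glucose, since the odd strain may need it. Spot everything on both, keep uninoculated controls, and wait four weeks at 28°C. Score growth and clearing separately, then ask how many cleared only without sugar and how many only with it.

Give the conservator both sets of results, and explain that the fraction clearing either plate is a minimum. Remind her, too, that a halo in a dish doesn't prove damage to her marble.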